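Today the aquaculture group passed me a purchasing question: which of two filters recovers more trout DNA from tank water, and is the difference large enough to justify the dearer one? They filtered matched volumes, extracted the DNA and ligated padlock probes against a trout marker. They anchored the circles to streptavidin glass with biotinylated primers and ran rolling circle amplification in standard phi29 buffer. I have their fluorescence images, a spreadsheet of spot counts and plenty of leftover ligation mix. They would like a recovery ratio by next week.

Dividing one column of counts by the other assumes that spots stand for circles. On streptavidin glass in plain buffer, that is unsafe. The DNA spreads into weak, ragged shapes with multiple maxima, and software drops some while splitting others. I cannot assume those errors cancel in a ratio. I will amplify the leftovers with 15% PEG 4000, which gives roughly one bright, round object per bound circle. Compaction oligonucleotides come nowhere near that yield.

1. Because the best concentration is established for only one type of slide, I will test 0, 10, 15 and 20% PEG and choose by spot number, intensity and roundness.
2. I will capture the primed circles for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20, then wash twice, saving the unbound material.
3. For the 15% mix, I will combine 27.75 µl water, 15 µl 50% PEG 4000, 5 µl 10× phi29 buffer, 1.25 µl 10 mM dNTPs and 1 µl phi29 polymerase (10 U/µl). The wells get two hours at 37 °C, sealed and humid, followed by two washes.
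4. Staining takes ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer plus 10% dextran sulfate. After washing, I will photograph at least three fields at 20×.
5. My total per well is the mean field count times well area over field area. It should come close to the number captured, which is input minus unbound circles by digital PCR across the ligation junction.
6. I will check that dilutions give a log-log slope near one, staying within about 1 fM to 10 pM, above which spots merge.

Only then will I calculate the ratio for each matched pair of filters. Since PEG does not repair ligation or capture losses, I also need a known target spike to show that those losses are similar in both kinds of extract before recommending a purchase.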